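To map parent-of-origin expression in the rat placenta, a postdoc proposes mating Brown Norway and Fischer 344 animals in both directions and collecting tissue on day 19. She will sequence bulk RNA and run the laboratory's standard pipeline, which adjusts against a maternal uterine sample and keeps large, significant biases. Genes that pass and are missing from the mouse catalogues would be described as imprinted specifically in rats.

The claim of rat-specific imprinting is the weak point. In late mouse placenta, correction against bulk maternal tissue removes most contamination bias, yet leaves some genes strongly maternal that are expressed in the mother's cells around invading trophoblast. Those cells probably supply the excess, though true imprinting remains possible. How well such a pipeline performs in rats has not been established. Their trophoblast invades deeply and their maternal cells would also mimic imprinting in both crosses, so the same precaution is warranted.

The postdoc should add two checks on the autosomal calls. First, she should compare the maternal-to-paternal ratio of new genes with that of validated ones. Second, she should find each new maternal gene in spatial or single-cell data from a matching stage of rat pregnancy. Balanced calls that are absent from maternal cells can proceed to routine validation. Calls that are overwhelmingly maternal, or present in maternal interface cells, need evidence that fetal transcripts carry the bias.

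The crosses can go ahead, with novel maternal autosomal genes marked unresolved by default and kept out of the rat-specific count.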